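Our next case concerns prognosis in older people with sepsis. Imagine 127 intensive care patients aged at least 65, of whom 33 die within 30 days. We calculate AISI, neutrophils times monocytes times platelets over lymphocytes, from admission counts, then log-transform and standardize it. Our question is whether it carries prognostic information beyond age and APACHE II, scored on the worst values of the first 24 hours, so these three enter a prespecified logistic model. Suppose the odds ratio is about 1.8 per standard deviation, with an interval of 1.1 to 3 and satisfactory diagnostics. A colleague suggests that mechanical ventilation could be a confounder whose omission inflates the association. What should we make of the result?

The circulating cells respond to the patient's condition over minutes to hours. Catecholamines release neutrophils from vessel walls, cortisol drives lymphocytes out of the blood, and sepsis activates and consumes platelets. Once drawn into EDTA, the cells retain reasonably stable counts over ordinary laboratory waits, so AISI captures their state at admission.

Ventilation could be linked to that state, since respiratory failure and intubation both provoke stress responses, and ventilated patients die more often. However, ventilation begun after sampling cannot have changed the count. Where it came first, much of the associated severity is already represented by oxygenation, respiratory rate, pH and consciousness in APACHE II. Explaining away an odds ratio of 1.8 would require strong remaining links with both AISI and death, so modest attenuation is more plausible.

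More fundamentally, the stated question is predictive. Even if AISI partly signals respiratory failure that APACHE II misses, it still supplies information beyond age and APACHE II. Omitting ventilation would matter for a causal claim, or for a claim of value beyond ventilation status, but neither is being made.

The result therefore stands as evidence that admission AISI carries additional prognostic information, with about 80% higher odds of death per standard deviation of log AISI. With 33 deaths, the size is imprecise and needs external validation. Adding ventilation at admission is a reasonable secondary analysis of a different question, and the prespecified model should remain primary.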